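A T cell displaying little receptor can pass for an innate lymphoid cell, because both carry the Rorc lineage reporter. T cells are so abundant that slight leakage can swamp the count.

In sex-reversing fetal gonads, cells with Foxl2 but no Sox9 are scored as ovarian granulosa cells, although a separate population also qualifies. Both rules admit more cell types than their users intend.

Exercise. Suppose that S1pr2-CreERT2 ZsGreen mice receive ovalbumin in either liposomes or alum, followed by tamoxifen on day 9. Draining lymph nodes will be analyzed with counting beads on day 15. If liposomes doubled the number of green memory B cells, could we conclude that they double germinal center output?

Solution. This count also rests on one marker, so it rises whenever any population bearing that marker grows. Activated B cells that become memory directly correspond to the stray T cells. If liposomes expanded only those, we would announce a germinal center effect that did not exist.

The conclusion is therefore premature. With alum, about half of S1pr2-labeled memory may originate outside germinal centers, and later labeling is no cure. Results vary among laboratories, and liposomes may differ, so check both groups.

Avoid isotype gates, which drop genuine cells, and antigen gates, which can enrich impostors. Use mice also carrying Vav-tTA and tetO-H2B-mCherry, with doxycycline on days 6–12 so that each division halves the red signal. Compare the numbers of green memory cells that are mCherry-low, like each animal's germinal center cells.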